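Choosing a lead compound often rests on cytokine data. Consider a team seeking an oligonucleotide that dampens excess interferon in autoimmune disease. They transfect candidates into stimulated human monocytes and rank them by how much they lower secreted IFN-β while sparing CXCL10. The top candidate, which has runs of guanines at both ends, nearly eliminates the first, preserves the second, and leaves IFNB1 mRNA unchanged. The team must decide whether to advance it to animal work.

A hasty ranking could promote a general inhibitor of protein synthesis as the most selective drug. CXCL10 can escape translational shutdown, so the score may reward a candidate that is harming the cells.

Before ranking, test each candidate for viability and translation. Include unstimulated cells and a stimulated control carrying the same mass of DNA with its terminal guanines changed to thymines. Roughly eight hours after transfection, treat with 100 µg/ml cycloheximide and sediment cytosolic extracts through 10–50% sucrose, monitoring at 254 nm. Divide each gradient into about four fractions, add equal foreign RNA, then extract and perform RT-qPCR. Normalising 2^(Ct_spike − Ct_target) to its sum across fractions gives each message's distribution.

A candidate that depletes polysomes, sending IFNB1 into lighter fractions and CXCL10 into heavier ones, should not advance as a selective inhibitor. Direct evidence for this behaviour comes from THP-1 cells, so confirm it in the primary monocytes. Test plasmacytoid dendritic cells separately, because their TLR-driven interferon can persist despite such DNA.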